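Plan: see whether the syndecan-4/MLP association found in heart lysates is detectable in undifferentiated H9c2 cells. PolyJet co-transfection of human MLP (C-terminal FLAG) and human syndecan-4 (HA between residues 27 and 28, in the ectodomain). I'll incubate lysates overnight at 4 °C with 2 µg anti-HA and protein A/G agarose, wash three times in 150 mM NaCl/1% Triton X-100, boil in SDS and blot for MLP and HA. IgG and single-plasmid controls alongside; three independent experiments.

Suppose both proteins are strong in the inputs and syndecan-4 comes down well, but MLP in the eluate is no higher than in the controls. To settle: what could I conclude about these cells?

I could conclude that, in undifferentiated H9c2 cells overexpressing both proteins, MLP does not detectably associate with syndecan-4 under these co-IP conditions. If all three experiments agree, that is a sound negative result.

The controls remove the usual technical explanations. Strong inputs show that both proteins are expressed and soluble, good syndecan-4 recovery shows that the capture works, and the IgG and single-plasmid lanes define background. Overexpression should, if anything, favour binding, and 150 mM NaCl with 1% Triton is an ordinary wash.

Could the tags be hiding an interaction? They would have to cover the contact site or misfold a partner. MLP is intracellular, so it would meet syndecan-4 at the cytoplasmic tail. The HA sits near the far end of the ectodomain, across the membrane, leaving that tail and its PDZ-binding end intact. FLAG adds only eight residues to the end of MLP, beyond its second LIM domain, and is unlikely to upset either zinc-stabilized fold. Tag interference is therefore a remote explanation, and I would not remake the constructs for it.

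The result would not contradict the heart lysates. These myoblasts lack mature sarcomeres and costameres, and may lack a bridging partner or modification that the association needs, although this experiment would not say which. As with any co-IP, a weak or fleeting contact could go unseen. I would record it as “no association detected in co-transfected, undifferentiated H9c2 cells.”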